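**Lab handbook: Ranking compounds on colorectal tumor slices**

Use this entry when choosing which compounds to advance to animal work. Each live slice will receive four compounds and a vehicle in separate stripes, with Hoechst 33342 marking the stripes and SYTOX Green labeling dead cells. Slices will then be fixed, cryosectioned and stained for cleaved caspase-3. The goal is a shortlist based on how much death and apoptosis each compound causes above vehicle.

A ranking made only from finished, mounted slides can credit a response to the wrong compound and count cells as dead that were alive in culture. Hydrating the cryosections spreads both dyes to all nuclei, despite washing, overnight paraformaldehyde and sucrose. Capture each pattern before that happens.

1. Include 16 µM Hoechst in the stripes for the final 2 hours of delivery. Keep this period short, since the dye moves sideways in living tissue by roughly half a millimeter over 48 hours.
2. Apply 0.5 µM SYTOX Green for 1 hour, wash, and photograph the labeled face of the intact slice. Take death scores from this image, as counts from dry sections have not been shown to be reliable.
3. Fix, cryoprotect and cut serial 14 µm sections across the stripes, so each section includes the treatments and vehicle.
4. **Photograph the Hoechst bands and tissue outline before adding any buffer or mountant.** Every assignment of a response to a compound depends on this image.
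5. Stain that section or its neighbor for cleaved caspase-3, so the shapes will correspond.
6. Align stained and dry images by tissue shape. Matching apoptotic patches to bands would build the expected answer into the ranking.
7. Place each stripe at the center of its dry band, since diffusion blurs the edges. Score equal windows around those centers against vehicle.

Is this sure to work? It avoids the loss on wetting, because the record already exists by then. That holds whether the spreading comes from leftover free dye, the likely but unproven source, or from dye leaving labeled nuclei, in which case extra washes may not help. It does not guarantee a precise overlay. The alignment is workable, but its accuracy is unsettled. Inspect every overlay, and build the shortlist from sections whose outlines match well.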